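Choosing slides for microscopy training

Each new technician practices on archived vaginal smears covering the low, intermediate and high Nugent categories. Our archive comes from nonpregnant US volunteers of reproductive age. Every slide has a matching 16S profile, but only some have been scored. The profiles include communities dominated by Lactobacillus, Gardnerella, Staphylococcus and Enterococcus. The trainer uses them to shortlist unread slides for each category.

Smears from Staphylococcus- or Enterococcus-dominated communities most often score 0–3, although adding points for absent lactobacilli suggests 4–6.

1. Group profiles provisionally by dominant taxon, because scarce Lactobacillus reads do not reliably raise the score.
2. Tabulate existing blinded scores for each group, because paired observations reveal what the point arithmetic misses.
3. Shortlist these two groups as probably low, because using them as intermediate examples would often miscategorize them.
4. Have an experienced reader score every chosen slide, because evidence on these rare communities is limited and some score higher.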